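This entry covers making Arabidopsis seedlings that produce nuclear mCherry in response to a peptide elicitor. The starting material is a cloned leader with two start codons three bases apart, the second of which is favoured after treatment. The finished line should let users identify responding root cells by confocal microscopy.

1. Retain the whole leader, since fragments may not switch, and replace the native coding region with mCherry at the second start.
2. Insert one intervening base, making the first start a decoy.
3. Both strengthen the decoy's Kozak context (adenine-rich, purine at −3) and add 15 spacer nucleotides, giving 19 between starts. Ribosomes scan past a merely frameshifted decoy, and either remedy alone can leak. Induction can survive both.
4. Exclude new starts and intervening decoy-frame stops, which invite unwanted initiation.
5. Immunoblot mock and elicited seedlings, because only one leader supports this recipe.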